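Counting choices of the lower-valued option is supposed to measure how much a person explores. After rewards reverse, though, that option is usually the old favourite, so habit earns points too. Keeping only late trials doesn't help, because habit lingers. My takeaway is that trimming the data cannot separate two causes that both survive the trim.

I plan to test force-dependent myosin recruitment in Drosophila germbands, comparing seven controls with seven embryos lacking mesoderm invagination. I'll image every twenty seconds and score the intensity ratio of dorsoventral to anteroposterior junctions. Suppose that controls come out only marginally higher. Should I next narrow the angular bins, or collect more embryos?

Both options keep a score that two processes can raise. Recruitment corresponds to exploration, and junction alignment to habit. Narrower bins resemble late trials, since membership still depends on angle. More embryos might just make the controls' better alignment significant, and I would call it mechanosensing.

The invaginating mesoderm can draw myosin-rich junctions towards the dorsoventral axis, raising the ratio with recruitment unchanged. This isn't found consistently across labs, so my next move is to check orientations in the same movies. I'll fit I(θ) = m + a·cos2θ + b·sin2θ to each cell's junction intensities and calculate A = √(a² + b²) before averaging. I'll compare A and dA/dt between genotypes, with confidence intervals across embryos, and treat the enriched junctions' direction as a separate result.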